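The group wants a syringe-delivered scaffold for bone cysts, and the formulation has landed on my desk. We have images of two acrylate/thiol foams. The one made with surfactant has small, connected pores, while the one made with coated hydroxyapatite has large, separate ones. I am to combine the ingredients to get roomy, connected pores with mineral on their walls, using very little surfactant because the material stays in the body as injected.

Merging both recipes in one cup could ruin the emulsion, since early surfactant probably alters particle wetting. Tacking so little onto the end could leave the pores unconnected. My slot for it is just before the last water. I will work two of three water portions into the particle suspension, add surfactant cut with an equal weight of monomer, and finish with portion three. I must shake these in, as our centrifugal mixer may fail with particles. Success varies between laboratories, so I will look for pore windows by electron microscopy before trusting the batch.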